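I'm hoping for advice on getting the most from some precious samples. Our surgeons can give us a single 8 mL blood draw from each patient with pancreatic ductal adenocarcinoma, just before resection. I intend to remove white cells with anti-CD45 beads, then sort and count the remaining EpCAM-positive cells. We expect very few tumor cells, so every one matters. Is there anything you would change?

Skip the beads. Some circulating tumor cells display CD45, possibly picked up from leukocyte vesicles, so both depletion and CD45-negative gating risk losing them. Stain fresh blood with a single-color lineage cocktail of CD3, CD14, CD16, CD19, CD20 and CD56. Keep all live, nucleated, EpCAM-positive cells lacking those markers, using CD45 in another color only to subdivide them. Pancreatic tumor cells can carry CD16 too, so save lineage-positive, EpCAM-positive events separately. Image those, ideally check for copy-number alterations, and add only the verified ones to your count.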